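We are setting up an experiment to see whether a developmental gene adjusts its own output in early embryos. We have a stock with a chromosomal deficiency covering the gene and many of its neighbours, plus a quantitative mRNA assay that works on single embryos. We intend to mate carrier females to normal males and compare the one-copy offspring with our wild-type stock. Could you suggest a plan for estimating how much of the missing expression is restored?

Bring the deficiency in through the father, using mothers of the same genotype as your controls' mothers, and take your main estimate from that cross. Carrier females may produce different eggs because they are short of many genes at once. That can increase expression even of a purely zygotic gene and make partial restoration look total, however many embryos you measure.

Keep your proposed cross as well, and collect from both at the same time so that you can measure the parental effect. Check the deleted region for genes with maternal roles, and use both directions for any mutant central to your argument.

For each direction, compute R = mean one-copy signal / mean two-copy signal. The restored fraction is 2R − 1. Bootstrap over embryos to put intervals on each R and on the gap between them.

Close agreement with narrow intervals means direction hardly matters. Otherwise, present both and draw conclusions from the maternally matched comparison. Support for this effect is limited to one gene and deficiency, so yours could behave differently, and no standard correction can replace the second cross.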